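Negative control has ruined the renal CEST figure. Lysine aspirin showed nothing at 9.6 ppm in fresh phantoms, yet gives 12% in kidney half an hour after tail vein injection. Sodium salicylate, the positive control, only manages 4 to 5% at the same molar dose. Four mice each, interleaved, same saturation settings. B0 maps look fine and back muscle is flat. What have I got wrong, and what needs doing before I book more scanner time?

Your scans are probably right, but lysine aspirin is not a negative control in vivo. Esterases remove its acetyl group within minutes, releasing salicylate and exposing the phenolic proton that was masked in your fresh phantoms.

It can also beat equimolar salicylate in the kidney, because with conversion this fast, delivery can matter more than activation. Aspirin binds albumin less strongly, which may help, though that explanation is unproven. Timing is an unlikely cause, since both agents should be near their peak at half an hour. Lysine or other formulation ingredients could also change renal handling or pH. Recheck both stock concentrations too.

Before booking, plot any earlier time points and separate cortex, medulla and pelvis, since concentrated urine can dominate a kidney average. Check that the difference spectra show a distinct peak matching salicylate. Then incubate lysine aspirin in mouse plasma at 37 °C and follow salicylate release by HPLC or the purple ferric nitrate reaction. Test leftover injectate as well, remembering that it hydrolyzes on standing.

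If you need the mechanism, assay salicylate and its metabolites in kidney and urine at about 10 and 30 minutes after each agent. Proportionately more salicylate after aspirin means better delivery, whereas similar amounts point to pH, T1 or metabolites.

Use vehicle with matched lysine, or 4-hydroxybenzoate, which lacks the far-shifted peak, as your new negative control. Keep the aspirin data, because a prodrug giving over twice the contrast could be your best result.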